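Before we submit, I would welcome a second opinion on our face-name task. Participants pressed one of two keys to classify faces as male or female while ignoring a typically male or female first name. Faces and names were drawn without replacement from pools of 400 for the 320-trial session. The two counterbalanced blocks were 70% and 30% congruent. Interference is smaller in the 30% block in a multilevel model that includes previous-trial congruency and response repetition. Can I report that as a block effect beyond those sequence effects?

Yes, you can. The extra concern in tasks like this arises when a few distractors recur. Each then retrieves the response given on its last presentation, possibly many trials earlier. Whether that response fits the current trial is confounded with congruency and block, so it needs its own covariate. Reports differ on how much this accounts for, and you should test it if you ever reuse names.

You sampled without replacement across the whole session, so no name has an earlier keypress attached to it. Nor could anyone accumulate a pairing between a particular name and a key. A search for duplicates within each participant's log is all it takes to confirm this.

Keep your present model, including `cong * block_type`, `cong * prev_cong` and response repetition. Apply your planned error exclusions and make the routine check on block order. Then report interference in each block, together with the interaction and its confidence interval. It is reasonable to describe the result as consistent with adaptation to how often conflict occurs.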